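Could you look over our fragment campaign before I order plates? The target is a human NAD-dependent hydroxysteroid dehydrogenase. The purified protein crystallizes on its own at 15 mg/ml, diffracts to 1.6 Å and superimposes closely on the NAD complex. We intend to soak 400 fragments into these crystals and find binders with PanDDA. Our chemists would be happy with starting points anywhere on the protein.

First, regrow the crystals with saturating NAD, adding about 5 mM before setting drops. Without it, the cofactor-binding loops may vary between crystals. PanDDA flags departures from the average density, so that variation can bury your binders in false events, despite good resolution and a matching fold. Even when any site is welcome, filling this pocket costs little, since its ligands tend to be unselective. Keep apo only if you need that pocket or a pilot proves clean. Evidence for this is limited, so check about 40 solvent-soaked crystals for recurring loop events before using the library.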